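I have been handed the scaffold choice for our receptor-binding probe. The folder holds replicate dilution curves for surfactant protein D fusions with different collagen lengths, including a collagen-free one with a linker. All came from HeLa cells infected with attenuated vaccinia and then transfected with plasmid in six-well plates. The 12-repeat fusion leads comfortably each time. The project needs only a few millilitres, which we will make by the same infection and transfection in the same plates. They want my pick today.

Ordinarily I would take the top of the ranking, and the weakness of doing so is that a plasmid screen may not predict what a recombinant virus secretes. Collagen-containing fusions can lose their lead through poor expression once they sit in the genome. The evidence for that is slim, but if we were making a recombinant, I would build a collagen-free one alongside and let their output decide.

Does anything move into a genome here? Our batch will come from plasmid in infected HeLa cells, in the very plates used for these curves. The screen is therefore a direct sample of production, and the change that could upset the order never happens. Building viruses would answer a question this project does not have.

So I will read off the dilution at which each curve reaches the same unsaturated signal, make sure the gap exceeds the scatter between replicates, and recommend the 12-repeat fusion today. When the batch is ready, I will titrate it as usual to set the working dilution.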